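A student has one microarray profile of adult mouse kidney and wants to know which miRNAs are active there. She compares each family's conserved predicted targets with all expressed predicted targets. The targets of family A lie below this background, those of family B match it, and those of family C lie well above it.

1. Which family is probably abundant?

Family A is the best candidate, because lowered targets suggest repression. She should confirm the shift with a one-sided Wilcoxon test.

2. Should she expect less C than B?

No. Within a profile, raised and unshifted targets go with similar miRNA abundance. B may already be too scarce to repress measurably. She should record "no detected repression" for both.

3. What else might explain C?

Its target genes may simply be different. Raised sets tend toward long, GC-poor 3′UTRs, so she should compare both features across the sets.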